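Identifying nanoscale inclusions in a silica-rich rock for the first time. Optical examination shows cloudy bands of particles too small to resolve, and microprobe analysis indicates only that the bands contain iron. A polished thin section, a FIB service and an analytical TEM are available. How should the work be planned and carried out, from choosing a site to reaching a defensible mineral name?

I would cut a FIB lamella through a dense band, then collect chemistry and diffraction from the same individual particles. A defensible name needs both.

1. Survey in transmitted and reflected light, choosing a band that reaches the surface, away from cracks and weathering. Try Raman if available, below about 1 mW to limit heating.
2. Carbon coat the section, relocate the band with backscattered electrons, and photograph the site to preserve its context.
3. Request two lamellae across the band, roughly 15 by 8 µm, under a protective platinum strap. Aim for 80 to 100 nm thickness with a 2 to 5 kV finish. Leave one thicker if particles are sparse.
4. Survey at 200 kV using low-dose HAADF STEM, where iron-rich particles appear bright. Record sizes, shapes, quartz textures and any distinct populations. Quartz amorphises readily, so focus beside your target for now.
5. Collect diffraction before long chemical maps. Use a double-tilt holder and nanobeam diffraction to obtain two or three zone axes per particle, noting the tilts. Fresh quartz provides a camera length calibration and identifies host reflections. If these interfere, illuminate the area with a moderate beam until they fade to a halo, taking their double diffraction with them. Quartz tends to amorphise before greenalite or siderite, but test an expendable particle, checking that its own spots stay unchanged. If they fade too, use low dose on particles spanning the foil.
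6. Take EDS spectra on and beside each particle. Silicon and oxygen may come from the host, even once amorphised, while copper, gallium and platinum usually come from the grid and preparation. Particles at thin edges give the cleanest results.
7. Test spacings, angles and chemistry against all plausible candidates, including hematite, magnetite, goethite, siderite, pyrite, greenalite, minnesotaite and stilpnomelane. Expect spacings to agree within about 2%, and compare with simulated patterns, allowing for double diffraction.
8. Repeat on five to ten particles per population, checking afterwards for damage.

If zone axes are hard to reach, collect a rotation diffraction series. For sheet silicates, lattice images of the basal spacing are often quicker, though greenalite needs its roughly 23 Å superlattice too, since related minerals share its 7.2 Å spacing. EELS on fresh particles helps separate magnetite from maghemite through iron valence.

Name the species only when its competitors fail. Otherwise, report what you have established, such as "a spinel-structured iron oxide".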